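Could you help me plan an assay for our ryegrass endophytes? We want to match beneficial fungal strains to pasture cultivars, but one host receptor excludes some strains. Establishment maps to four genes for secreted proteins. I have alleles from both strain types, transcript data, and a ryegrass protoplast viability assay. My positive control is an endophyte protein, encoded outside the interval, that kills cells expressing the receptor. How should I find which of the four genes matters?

Your positive control belongs in the screen itself. Check whether established strains express it intact. If so, they may also make a suppressor, which mapping would find while overlooking the shared trigger. Simply pairing a suppressor with the receptor would show nothing.

On your first plate, give every allele two treatments, one with receptor only and one with receptor plus a constant amount of trigger. Include receptor alone, receptor plus trigger, and receptor-free counterparts, making up missing DNA with a neutral construct.

For each preparation, subtract the receptor-plus-trigger signal from the three-component signal. Divide by the receptor-alone signal minus the receptor-plus-trigger signal to get the fraction rescued. Even incomplete rescue supports suppression if only the established strain's allele gives it and neither allele moves the baseline. Receptor-dependent killing by only the excluded strain's allele means ordinary recognition.

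The precedent comes from disease fungi and may not extend to beneficial endophytes, so keep both treatments. Then see whether the tested alleles predict establishment throughout your collection.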